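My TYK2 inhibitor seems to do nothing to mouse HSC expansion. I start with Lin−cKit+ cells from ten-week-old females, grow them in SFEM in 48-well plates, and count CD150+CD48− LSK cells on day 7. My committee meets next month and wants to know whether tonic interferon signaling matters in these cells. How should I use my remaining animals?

Most people would first try more inhibitor, but that may leave you with another ambiguous negative. SFEM contains albumin and favors differentiation and inflammatory cytokine output, which may cover for the signal you removed.

Spend the animals on a comparison of media. Give each mouse's cells vehicle or drug in both SFEM and low-inflammation polyvinyl alcohol (PVA) medium: F-12, 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Titrate in PVA, and back up any effect with an unrelated TYK2 inhibitor.

Take absolute stem cell counts on days 3 and 7. Divide drug by vehicle, take logs, and subtract each mouse's SFEM value from its PVA value. A mean reliably below zero says that SFEM understated the effect. Check that PVA really gave fewer lineage-positive cells and less CCL5, IL-1β and IFN-β.

Tell your committee which medium each answer applies to. A difference would not prove cytokine compensation, since albumin might simply bind the drug, so compare target engagement too. Claims about repopulation will need transplants.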